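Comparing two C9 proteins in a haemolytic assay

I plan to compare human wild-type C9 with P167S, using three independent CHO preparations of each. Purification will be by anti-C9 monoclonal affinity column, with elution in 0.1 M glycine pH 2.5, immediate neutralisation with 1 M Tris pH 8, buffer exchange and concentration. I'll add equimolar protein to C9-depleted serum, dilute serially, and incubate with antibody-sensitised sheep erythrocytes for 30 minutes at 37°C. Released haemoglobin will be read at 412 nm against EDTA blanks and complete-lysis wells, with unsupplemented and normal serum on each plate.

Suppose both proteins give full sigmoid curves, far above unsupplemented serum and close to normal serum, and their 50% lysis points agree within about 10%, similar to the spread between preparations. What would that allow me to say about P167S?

My first concern is the acid elution. It is a method suited to antibodies, which usually recover from brief exposure to pH 2.5, whereas C9 is built to change shape and polymerise, so it might be less forgiving. To create a false match, though, the acid would have to erase a real difference or damage the better protein by just the compensating amount, across three preparations each. Both proteins restore lysis to nearly the normal serum level, which argues against gross damage. Some loss could go unnoticed, but I see little reason to think it produced the agreement.

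Next I ask what the assay relies on. Serial dilution of serum was developed to measure the whole classical pathway, and it reports most sensitively on whichever components are limiting. Sheep erythrocytes can lyse slowly through C5b-8 alone, but the much lower activity of unsupplemented serum shows that the added C9 is doing real work here. Still, if I dilute C9 and serum together, other components help set the midpoint, and C9 may be in excess. A severe defect should show, but a 10% agreement in midpoints need not mean a 10% agreement in activity per molecule. Red cells can also lyse without complete C9 rings, so the readout says little about polymerisation itself.

I would conclude that recombinant P167S is haemolytically active and restores classical-pathway lysis of sheep erythrocytes about as well as wild-type C9, with no difference detectable under these conditions. That argues against a major loss of lytic function. It would not establish normal secretion, polymerisation or regulation by CD59 on human cells. If I wanted to put a tight numerical limit on relative potency, I would titrate each C9 into a fixed excess of depleted serum, so that C9 alone was limiting.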